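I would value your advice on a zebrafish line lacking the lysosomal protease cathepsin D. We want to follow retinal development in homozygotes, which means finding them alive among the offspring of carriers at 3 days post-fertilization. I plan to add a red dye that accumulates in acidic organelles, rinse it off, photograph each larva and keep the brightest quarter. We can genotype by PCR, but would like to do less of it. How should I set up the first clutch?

A lysosomal mutant can look much like its siblings when freshly stained and still stand out once the dye has had time to clear. In 3-day npc1 hg37 zebrafish stained with LysoTracker Red DND-99, the initial difference is slight, but after a 2-hour washout the olfactory placodes stay bright in mutants and not in siblings. A single early photograph could therefore lead you to abandon a useful stain.

For cathepsin D mutants, that interval is an untested first choice, so use your first clutch to compare timings.

Stain with that dye at 1:1000 in egg water for an hour in darkness, and rinse three times. Photograph each head immediately, keep the larvae in numbered wells of dye-free water, and repeat at 2 hours with identical settings. Genotype dim larvae as well as bright ones.

If your line shares the effect, placodes that are still bright in the second photograph will mark the homozygotes. Keep using PCR until one of these times, or another interval, separates the genotypes, then sort the retinal cohort at the best one.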